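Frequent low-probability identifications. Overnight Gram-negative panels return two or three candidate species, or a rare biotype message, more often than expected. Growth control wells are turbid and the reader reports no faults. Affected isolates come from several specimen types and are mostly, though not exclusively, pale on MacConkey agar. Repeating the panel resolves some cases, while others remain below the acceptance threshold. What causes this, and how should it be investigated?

The likeliest explanation is that many of these isolates are non-fermenters that react too little overnight, while mixed or poorly prepared inocula account for those that resolve on repeat. A turbid control well shows only that something grew.

1. Slow or unreactive organisms give mostly negative profiles that fit several species. Check that the oxidase result and organism group were entered correctly, and extend incubation where the panel instructions allow. Species missing from the database will need another method.

2. Mixed cultures produce composite profiles, a classic cause of rare biotypes. Pale colonies are easily confused, so subculture a single colony and hold a purity plate from each inoculum for 48 hours.

3. Old or light inocula lose weak reactions. Use 18 to 24 hour growth from blood agar, measure the specified turbidity (commonly 0.5 McFarland before dilution), and inoculate promptly. Wand systems can pick up too little from tiny or mucoid colonies.

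4. Reagent or incubation faults tend to affect the same wells repeatedly. Check oil overlays, reagent dates and timing, evaporation and incubator temperature.

Start by reviewing the last 20 to 30 flagged results by glucose fermentation, operator, panel lot and atypical reaction. Then retest about ten from fresh, pure subcultures alongside the recommended control strains. Add an oxidase test and a TSI or Kligler slant, and read the wells by eye as well as by instrument. Take oxidase from blood agar, because MacConkey can mislead.

An unchanged butt with the same weak profile points to a non-fermenter at the panel's limits. Two colony types suggest a mixture, and a clean identification on retesting implicates the original preparation. Failed controls suggest reagents, panels or incubation, while disagreement between eye and reader calls for a calibration check.

If an unresolved non-fermenter was entered as oxidase positive, try another manufacturer's oxidase product, since Stenotrophomonas maltophilia may read positive with some, and that entry alone can change the identification. If it is negative, recalculate the biotype with the same well results.

Send clinically significant isolates that fail one careful repeat for MALDI-TOF or sequencing, and report the others at group level. However, stop bench work on slow-growing, tiny coccobacilli or possible Burkholderia pseudomallei, and call the reference laboratory.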